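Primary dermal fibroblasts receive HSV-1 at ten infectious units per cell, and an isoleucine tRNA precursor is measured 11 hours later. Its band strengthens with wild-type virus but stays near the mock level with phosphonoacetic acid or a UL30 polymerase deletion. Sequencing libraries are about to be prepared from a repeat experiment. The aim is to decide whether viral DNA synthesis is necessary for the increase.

The natural first attempt is to credit replication and check expression using the viral percentage of each library. Following the molecules shows why both steps fall short.

Let V be viral RNA and H be nonribosomal host RNA in a fixed mass of total RNA. The viral share of reads is V/(V + H), which changes whenever host shutoff changes H. Add a fixed spike-in amount S before ribosomal depletion, having confirmed stable rRNA. Sequencing depth then cancels from the ratio, so one million times viral reads divided by spike-in reads is proportional to V/S, and hence to V.

Wild type has replication and high V. Both polymerase blocks leave few templates, giving no replication and low V. Since two variables changed together, either could explain the missing band.

The informative combination is therefore no replication with substantial V. Add an ICP4 mutant, which overexpresses immediate-early genes, and measure V throughout. If genome qPCR stays flat and two assays show precursor induction, replication is dispensable, although V is only a candidate cause. Without induction, the comparison supports dependence only if V reaches inducing levels.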